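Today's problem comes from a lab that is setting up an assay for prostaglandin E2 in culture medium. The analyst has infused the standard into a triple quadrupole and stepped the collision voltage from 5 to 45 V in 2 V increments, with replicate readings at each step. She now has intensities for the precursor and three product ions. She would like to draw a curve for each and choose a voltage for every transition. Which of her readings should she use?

She should use all of them. You may remember that lipid mediators need special care on a Q Exactive HF. There, settings below a normalized collision energy of about 18 often give practically the same spectrum, possibly because the applied energy has a floor. On that instrument we keep a single point in the flat region and believe the fit only above it.

But look at what she is using. It is a triple quadrupole, and she sets the collision voltage directly. There is no normalized scale involved, and the number 18 has no special meaning in volts. Throwing away her low readings could cost her the rising side of an easily formed fragment.

So we proceed in the ordinary way. Average the replicates, and plot each transition against voltage over the whole range. Draw a smooth curve through each, and check that it follows the points. Then take the voltage at each product ion's maximum. If a peak is narrow, fill in around it at 1 V intervals.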